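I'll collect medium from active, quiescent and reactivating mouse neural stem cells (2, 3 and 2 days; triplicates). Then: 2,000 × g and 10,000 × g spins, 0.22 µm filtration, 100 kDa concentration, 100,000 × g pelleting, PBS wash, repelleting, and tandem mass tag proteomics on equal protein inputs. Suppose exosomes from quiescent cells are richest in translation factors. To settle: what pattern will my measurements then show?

Translation factors will give their highest reporter intensities in the quiescent samples, with lower values in the active and reactivating samples. The three quiescent replicates should group together for these proteins, and translation should appear among the enriched functions. Nothing given fixes the order of the other two states.

Equal protein inputs mean that the comparison measures each protein's share of the preparation, so the pattern will hold however many vesicles each culture releases. Co-isolation of peptides may compress the tandem mass tag ratios, but should preserve their direction.

Could material from broken cells obscure this, given that translation factors are abundant in cytoplasm? The two clearing spins and the filter remove cells and large fragments, and the concentration and wash remove most free protein. Some small fragments and ribosomes can still pellet, but all three states get the same processing. To erase the difference, the active or reactivating cultures would need substantially more lysis, and nothing about these two-day collections suggests that. The quiescent enrichment should therefore come through.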